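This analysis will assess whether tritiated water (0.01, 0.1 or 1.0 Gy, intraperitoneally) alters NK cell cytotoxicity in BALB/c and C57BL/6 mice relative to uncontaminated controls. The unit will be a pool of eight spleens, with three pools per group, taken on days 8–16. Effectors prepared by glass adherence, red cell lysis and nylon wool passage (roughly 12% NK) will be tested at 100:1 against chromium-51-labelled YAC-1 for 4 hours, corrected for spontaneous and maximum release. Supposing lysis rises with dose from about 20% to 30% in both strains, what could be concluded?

Your assay measures killing by a fixed number of mixed spleen cells, so the main question is whether exposure could change the mixture enough to produce this rise. NK cells are relatively radioresistant, and losing other lymphocytes would enrich them. However, lysis usually rises less than proportionally with effector number, so going from 20% to 30% would take at least 1.5 times as many NK cells, and probably nearer twice as many. That means moving from 12% to roughly 18–24%, which requires selectively losing about 40–55% of the other cells.

Such a loss is implausible at 0.01 or 0.1 Gy. Some enrichment is credible at 1 Gy, but tritiated water delivers its dose over days, sampling on days 8–16 allows some recovery, and nylon wool already removes most B cells, the most radiosensitive major population. Enrichment could therefore contribute at the top dose, but it is unlikely to explain a graded rise in full, particularly if the preparations all remain near 12% NK. You can confirm that by staining an aliquot for CD3-negative, NKp46-positive cells, which works in both strains, whereas NK1.1 does not.

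Tritium carried over with the effectors is not a realistic source of extra counts. Washing removes most of it, and its weak beta emission does not register when chromium-51 is read in a gamma counter.

You could conclude that tritiated water exposure is followed by a dose-related increase in splenic NK cytotoxic activity against YAC-1 in both strains, reaching about ten percentage points, or 1.5 times control lysis, at days 8–16. Report it as activity of the NK-enriched preparation, since assigning a figure per NK cell needs each pool's NK percentage. The result would not by itself show greater total NK capacity per mouse or better tumour resistance.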